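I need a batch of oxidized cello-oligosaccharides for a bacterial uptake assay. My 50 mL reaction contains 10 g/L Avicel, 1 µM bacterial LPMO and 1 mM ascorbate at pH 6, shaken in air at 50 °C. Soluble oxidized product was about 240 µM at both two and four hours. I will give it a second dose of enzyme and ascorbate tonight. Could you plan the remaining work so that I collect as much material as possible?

Hold back the ascorbate. Each cleavage costs about one molecule, so your soluble product accounts for only a quarter of it. The enzyme may have failed first, and extra ascorbate can lower the yield, probably through peroxide damage.

Give small portions enzyme alone, ascorbate alone, both, or nothing, using the original doses and copper-loaded enzyme. After 20 hours, compare dilution-corrected product gains. If enzyme alone restarts production, treat the batch that way, including ascorbate only if the combination does better. Incubate overnight, then filter to collect your oligosaccharides.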